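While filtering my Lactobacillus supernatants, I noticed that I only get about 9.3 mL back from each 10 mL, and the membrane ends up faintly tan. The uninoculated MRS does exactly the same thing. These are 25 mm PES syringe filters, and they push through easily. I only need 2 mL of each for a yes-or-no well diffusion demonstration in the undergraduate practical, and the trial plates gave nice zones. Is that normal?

Yes, that's normal. The missing 0.7 mL is liquid held in the membrane, housing and syringe tip, and the tan tint is colored material from the MRS, as your uninoculated control shows. With easy flow, good zones and far more than the 2 mL you need, you can carry on as you are.

For the practical, keep the filtrates in the fridge if you'll use them within a few days, or freeze them for longer, and give the students filtered MRS as their negative control.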